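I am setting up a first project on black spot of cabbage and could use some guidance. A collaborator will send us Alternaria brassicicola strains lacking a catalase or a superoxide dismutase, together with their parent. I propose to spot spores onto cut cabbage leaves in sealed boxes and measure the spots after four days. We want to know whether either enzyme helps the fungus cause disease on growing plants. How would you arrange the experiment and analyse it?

Most people would start with those boxes and add more leaves if the strains looked alike. Extra leaves improve precision, but they cannot recover a defect that the tissue does not bring out.

That is a real problem in Botrytis cinerea B05.10. Its oxidant-detoxification mutants, especially those without SOD1, are close to normal on detached tomato and more clearly impaired on attached bean, Nicotiana benthamiana and Arabidopsis. It is unresolved whether the plant species or the cutting is to blame, and the pattern may not carry over to Alternaria. I would borrow the Botrytis approach as a starting point and test your boxes as part of it.

First, choose several hosts that your parent strain infects reliably, such as cabbage, oilseed rape and mustard, and use leaves still on the plant. Add cut leaves from cabbage plants of the same age as a fourth assay. Several hosts are worthwhile because, in Botrytis, a mutant can be weak on one attached host and normal on another.

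Second, prepare one batch of ungerminated spores per strain for each run, at matched concentrations. Give cut and attached cabbage identical droplets, and keep humidity and lighting as similar as you can.

Third, inoculate every strain in every assay on the same day. Start with three runs, five plants per host and at least three inoculations per plant and strain.

Fourth, fix the scoring time in advance. Botrytis is read at 60 hours, but use your four days if that is when the parent's spots are measurable and still separate. Record both their size and how often they form.

Finally, fit strain, assay and their interaction, with run and plant as random effects. Estimate each mutant's difference from the parent in each assay, then compare that difference between cut and attached cabbage.

Use the boxes for later work on a mutant if they show its defect equally well. Where they do not, base your answer on the growing plants.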